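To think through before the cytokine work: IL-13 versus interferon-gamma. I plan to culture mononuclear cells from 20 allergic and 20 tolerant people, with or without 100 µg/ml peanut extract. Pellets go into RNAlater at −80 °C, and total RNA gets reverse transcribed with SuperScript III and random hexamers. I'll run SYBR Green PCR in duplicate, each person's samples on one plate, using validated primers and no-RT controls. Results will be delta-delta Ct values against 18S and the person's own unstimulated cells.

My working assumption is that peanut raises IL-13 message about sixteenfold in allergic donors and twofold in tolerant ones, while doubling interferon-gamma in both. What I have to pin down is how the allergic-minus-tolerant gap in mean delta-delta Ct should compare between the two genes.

Let's put the scale on the board first. We take delta Ct as cytokine minus 18S, then subtract unstimulated from stimulated. With efficient primers, each doubling gives minus one cycle.

Could variation between runs create or hide a gap? Each person's samples share a plate, so a plate-wide shift cancels before we compare people. What remains is well-to-well scatter, roughly a few tenths of a cycle, which shrinks further across 20 donors. That is small beside an eightfold difference, which is three cycles.

The method also assumes a steady reference, and we have a mixed population in which activated lymphocytes make more ribosomes. However, only a small minority of cells respond specifically to peanut, and 18S tracks total RNA closely. Random hexamers copy it properly, provided we dilute the cDNA enough to measure it. Even if 18S shifted more in allergic donors, it would move both genes' gaps equally and cancel when we compare them.

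Finally, we need a measurable baseline, and resting mononuclear cells contain little IL-13 message. If unstimulated wells approached the detection limit, their fold changes would become unreliable. With ordinary RNA input and validated primers, we would expect late but usable Cts, so this gives us no reason to change the prediction.

For IL-13, then, we expect a mean delta-delta Ct of −4 in allergic donors and −1 in tolerant donors, giving an allergic-minus-tolerant gap of −3 cycles. For interferon-gamma, both groups sit at −1, giving a gap of zero. Treating your fold changes as geometric means, the IL-13 gap should be about three cycles more negative than the interferon-gamma gap, corresponding to eightfold greater IL-13 induction in allergic donors and no group difference in interferon-gamma induction.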